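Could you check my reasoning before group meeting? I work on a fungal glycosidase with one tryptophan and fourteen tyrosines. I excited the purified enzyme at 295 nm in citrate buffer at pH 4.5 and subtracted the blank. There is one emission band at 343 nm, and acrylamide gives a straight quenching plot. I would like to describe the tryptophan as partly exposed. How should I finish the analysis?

Your pH of 4.5 is the deciding detail. Near pH 8, some protein tyrosines ionize, absorb at 295 nm and emit at 340-345 nm, so a tryptophan-free control is needed there. In your buffer, even a tyrosine with an unusually low pKa of 7 is only about 0.3% ionized, so you can proceed normally. Fit F₀/F = 1 + Ksv[Q], where F₀/F is unquenched over quenched intensity and [Q] is acrylamide concentration. Compare Ksv with that of free tryptophan, allowing for their lifetimes. Your peak supports partial exposure.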